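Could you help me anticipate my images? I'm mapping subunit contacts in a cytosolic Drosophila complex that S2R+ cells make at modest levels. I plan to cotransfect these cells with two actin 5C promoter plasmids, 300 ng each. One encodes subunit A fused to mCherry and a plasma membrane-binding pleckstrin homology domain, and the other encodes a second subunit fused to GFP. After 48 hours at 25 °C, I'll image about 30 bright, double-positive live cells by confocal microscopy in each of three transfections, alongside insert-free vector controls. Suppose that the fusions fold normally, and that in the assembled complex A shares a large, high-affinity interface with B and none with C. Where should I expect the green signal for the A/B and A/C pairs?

With A/B, expect green signal concentrated at the plasma membrane, overlapping the red rim. With A/C, expect diffuse cytoplasmic green, as in your insert-free anchor control, perhaps with some nuclear signal if the fusion is small.

The pleckstrin homology domain holds A at the membrane, and the high-affinity interface brings B along. Could the cells' own subunits bridge A to C and mimic a direct contact? That would require enough of them to recruit a visible fraction of C. In bright cells, actin 5C-driven fusions should greatly outnumber the modest native pool, so any bridged C will be lost against the free majority. The two pairs should be easy to distinguish.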